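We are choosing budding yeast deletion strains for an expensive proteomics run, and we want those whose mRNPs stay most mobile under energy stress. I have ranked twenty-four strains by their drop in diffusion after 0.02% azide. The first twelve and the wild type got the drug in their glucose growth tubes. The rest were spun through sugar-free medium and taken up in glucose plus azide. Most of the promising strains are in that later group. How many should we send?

Send none until you have checked the ranking. A sugar-free wash can roughly halve azide's slowing, so your later strains may look resistant through handling alone. Milder cytosolic acidification is the likely, but unproven, reason. Repeat the panel using a single delivery procedure, with wild type in every session, and rank by 1 − K(azide)/K(untreated), where K is the diffusion coefficient. Run wild type both ways to see how much handling contributes, but do not treat that as a universal correction. Check ATP, cytosolic pH and volume in the finalists.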